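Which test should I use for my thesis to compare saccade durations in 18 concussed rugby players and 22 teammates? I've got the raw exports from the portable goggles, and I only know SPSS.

Use Welch's t-test on one median saccade duration per player, so your sample is 18 versus 22. Entering every saccade separately would greatly overstate your evidence.

If the exports contain only gaze coordinates, first extract saccades with the manufacturer's software, using identical settings for everyone. Remove blinks and tracking gaps, then get medians through Data, Aggregate, with player and group as break variables. Run Independent-Samples T Test and read the "Equal variances not assumed" row. Report the difference in milliseconds, its 95% confidence interval and Hedges' g. If boxplots show extreme outliers, use Mann-Whitney instead.

Bigger saccades last longer, so aggregate amplitude too. Then run General Linear Model, Univariate, with group as the fixed factor and amplitude as a covariate, to see whether concussed players take longer for the same size of movement.

Even slight tracking loss may shorten measured saccades, so compare the groups' percentages of invalid raw samples with Mann-Whitney. If they differ, also report a Univariate model with each player's percentage as the covariate. A difference that disappears there can't be separated from tracking quality.

Check the goggles' sampling rate before you start. Saccades typically last 30 to 80 ms, and at 60 Hz samples are 17 ms apart, so I'd treat duration as exploratory. At 200 Hz or more, you're on much firmer ground.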